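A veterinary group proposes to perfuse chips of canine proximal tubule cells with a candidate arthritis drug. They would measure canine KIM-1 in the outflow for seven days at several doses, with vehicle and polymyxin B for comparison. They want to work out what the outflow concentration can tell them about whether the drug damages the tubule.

Let N cells each release KIM-1 at an average rate r into a flow Q. Assuming steady release and no loss downstream, the outflow concentration is C = Nr/Q. At equal flow,

C(drug) / C(vehicle) = [N(drug) / N(vehicle)] × [r(drug) / r(vehicle)].

A ratio near one thus fixes only a product. In principle, it fits either an untouched tubule or half as many cells releasing twice as much. Polymyxin B has its own effect on r, so its response cannot settle the drug's case.

In human tubule chips, some compounds do kill without clearly raising KIM-1. Cell loss is only one possible explanation, but the effect is reason to check canine chips by measuring N directly.

At every dose, stain the same chips with ethidium homodimer-1 and Hoechst 33342 and count at least three random regions per tubule. Calculate viability as 100 × (nuclei − dead cells) / nuclei, and compare total nuclei with vehicle to capture detachment. Measure drug in the inflow and outflow by LC–MS/MS. Conclude that no injury is detectable only with confirmed exposure, unchanged counts and no KIM-1 rise.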